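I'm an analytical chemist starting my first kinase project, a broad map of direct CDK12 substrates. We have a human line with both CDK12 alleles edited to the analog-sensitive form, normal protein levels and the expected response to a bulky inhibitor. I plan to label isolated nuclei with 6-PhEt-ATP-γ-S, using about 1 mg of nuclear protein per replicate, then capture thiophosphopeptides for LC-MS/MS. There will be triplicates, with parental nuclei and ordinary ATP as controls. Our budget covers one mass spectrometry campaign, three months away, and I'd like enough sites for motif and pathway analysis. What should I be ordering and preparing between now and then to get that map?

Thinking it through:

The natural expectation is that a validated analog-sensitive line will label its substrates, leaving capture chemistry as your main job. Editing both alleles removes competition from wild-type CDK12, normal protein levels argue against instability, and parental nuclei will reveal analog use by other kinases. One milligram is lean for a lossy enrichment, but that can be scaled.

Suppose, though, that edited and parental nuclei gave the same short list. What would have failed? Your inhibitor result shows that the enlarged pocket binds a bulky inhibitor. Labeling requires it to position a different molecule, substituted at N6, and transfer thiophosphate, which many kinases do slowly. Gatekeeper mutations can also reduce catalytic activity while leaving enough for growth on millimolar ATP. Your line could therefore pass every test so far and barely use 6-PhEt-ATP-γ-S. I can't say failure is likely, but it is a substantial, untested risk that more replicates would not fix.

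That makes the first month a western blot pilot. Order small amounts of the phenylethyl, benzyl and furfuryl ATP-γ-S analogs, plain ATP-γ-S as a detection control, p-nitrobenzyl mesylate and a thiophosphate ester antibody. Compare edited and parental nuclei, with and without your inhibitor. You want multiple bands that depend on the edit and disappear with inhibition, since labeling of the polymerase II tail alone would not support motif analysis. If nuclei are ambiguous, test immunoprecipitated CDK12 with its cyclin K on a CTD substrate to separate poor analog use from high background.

What if the isolated enzyme uses the analog, yet the nuclei stay faint? Inhibition only requires blocking whatever kinase is present, whereas labeling depends on how much there is to make product. Normal CDK12 levels could be too low, leaving a sparse list that lacks even known substrates. More nuclei would raise background too, while more kinase per nucleus should favor the specific signal.

So order a tagged analog-sensitive CDK12 construct now and express it in the edited line, confirming increased protein and cyclin K binding. Blot those nuclei beside the edited and parental ones. If extra kinase clearly strengthens the specific bands, use it for the campaign. If the knock-in alone labels strongly and broadly, including polymerase II, you can skip it. If both stay faint, hold the instrument booking, since the sites may already be phosphorylated.

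I would plan on needing the extra kinase, buy the iodoacetyl beads, trypsin and Oxone, and later check important hits by inhibition at endogenous levels.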